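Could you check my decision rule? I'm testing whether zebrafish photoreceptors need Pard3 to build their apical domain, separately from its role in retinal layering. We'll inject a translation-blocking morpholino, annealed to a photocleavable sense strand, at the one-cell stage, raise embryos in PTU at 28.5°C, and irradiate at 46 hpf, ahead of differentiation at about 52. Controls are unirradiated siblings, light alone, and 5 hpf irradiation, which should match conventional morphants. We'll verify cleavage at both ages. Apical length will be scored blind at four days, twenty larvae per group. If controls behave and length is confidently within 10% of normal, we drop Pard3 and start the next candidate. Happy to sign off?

Dropping Pard3 on a normal measurement requires that the photoreceptors actually lacked it while building their apical domains. How much of that do the controls establish?

Unirradiated siblings cover leakage from the caged duplex, and light alone covers irradiation damage. PTU limits shielding by pigment, and verified cleavage at 46 hpf addresses whether uncaging works in older embryos. Blind scoring and a confidence bound of 10% guard against mistaking noise for equivalence.

But why do translation-blocking morpholinos ordinarily work? They arrive before most zygotic protein is made, and the embryo builds new tissue with little existing supply. They do nothing to protein already present. Irradiation at 5 hpf largely preserves that advantage. By 46 hpf, however, the retinal neuroepithelium has had two days to make Pard3 and concentrate it at apical junctions. Photoreceptor precursors inherit that supply around their final division, leaving little further division to dilute it.

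Would six hours clear it? Only if turnover is fast, and nothing here shows that. Scoring at four days allows more decay, but inherited protein could already have done the essential work. There is also a risk that morpholino injected at the one-cell stage is too dilute by then to block translation fully.

Every control could therefore behave perfectly, and apical length could be normal, even if Pard3 is indispensable. Cleavage shows that the reagent was released, and the early control shows that it works early. Neither demonstrates late depletion.

I wouldn't sign off until the rule includes a protein measurement. Stain for Pard3 in the photoreceptor layer of late-irradiated and unirradiated siblings at about 52 and 72 hpf, using early morphants to establish the depleted signal. If apical Pard3 is largely gone at the onset and stays low, a length within your margin justifies moving on. If it persists, or cannot be measured, keep Pard3 as untested and switch to removing the protein itself, for example with an inducible degron on the endogenous gene.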